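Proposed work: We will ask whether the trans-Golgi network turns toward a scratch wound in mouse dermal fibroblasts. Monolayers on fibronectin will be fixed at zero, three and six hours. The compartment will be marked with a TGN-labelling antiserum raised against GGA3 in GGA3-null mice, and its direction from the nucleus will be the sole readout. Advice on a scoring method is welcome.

Colleague's comment: This marker targets one member of a family in cells that contain very little of that member. Knockout-derived sera can recognize paralogs, so much of the signal may come from the abundant GGA1. That would undermine a claim about GGA3 itself. Your claim concerns only where the compartment lies, however, and either protein marks the same place.

Use the serum as planned. In each wound-edge cell, draw a line from the nuclear centre to the centroid of the perinuclear staining. Score coded images, counting a cell as oriented if the line falls within the 120° sector facing the wound. Random orientation should give about one third.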